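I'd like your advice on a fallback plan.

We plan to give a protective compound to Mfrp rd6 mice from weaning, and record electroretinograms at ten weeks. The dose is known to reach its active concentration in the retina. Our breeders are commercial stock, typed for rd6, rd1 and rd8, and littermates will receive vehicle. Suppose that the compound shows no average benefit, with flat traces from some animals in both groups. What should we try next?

Most people would first blame delivery, but you already know that this dose reaches the retina.

I'd question the assumption that a familiar stock still has the thing you mean to act on. Established stocks can carry unrelated losses, and an intervention with nothing to work on looks ineffective. The liver cancer line HepG2, for instance, has almost no RNA for the usually widespread enzyme NSD1. Knocking it down there probably yields only noise, which is easily mistaken for a failed transfection.

Your compound needs surviving photoreceptors. In rd6 alone, the ten-week response should be reduced but present, so flat traces in both groups would suggest a second defect. Those animals would dilute any benefit, and you might abandon a useful drug.

Test for Pde6b rd10 before changing the dose. It can occur in commercially sourced rd6 colonies, and homozygotes have no detectable outer nuclear layer by six weeks. Your rd1 assay reads exon 7 and would pass them, so amplify and sequence exon 13 from the breeders and the unresponsive mice. Better still, type the breeders now and use only noncarriers. Check their first litters by optical coherence tomography at four and six weeks, to catch severe thinning from anything the panel omits.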